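A procedure meant to hold cells steady can provoke them into a different state. I met this today in reading about ribosomes. People stall them with drugs to preserve their contacts with other proteins, but strong or prolonged treatment can reduce the contact signal, probably because the cell stops initiating translation. A vehicle-only sample reveals the loss. Any preparatory step, then, needs comparing with cells that were spared it.

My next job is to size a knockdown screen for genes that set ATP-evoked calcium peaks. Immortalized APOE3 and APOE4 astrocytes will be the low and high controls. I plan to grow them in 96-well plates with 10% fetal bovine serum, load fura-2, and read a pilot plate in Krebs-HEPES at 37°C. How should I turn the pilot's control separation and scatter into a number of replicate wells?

Krebs-HEPES is my supposed preservative, and the separation between controls is the signal at risk. The ribosome case only tells me to look there. What is known of these lines supplies the direction: APOE3 peaks rise to meet APOE4 peaks after just 2-5 minutes without serum, probably because its lipoproteins are missing. I would divide the scatter by a difference near zero, calculate an absurd number of wells, and perhaps abandon a workable screen.

A brief exposure helps with the ribosome drug, but speed won't protect me here. I will run the pilot with 10% serum from one lot in the washes, reading buffer and ATP, leaving 20-30 minutes after loading. The controls should differ about 2.5-fold. I will calculate replication from those wells across at least three passages, and analyse serum-withdrawn wells separately.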